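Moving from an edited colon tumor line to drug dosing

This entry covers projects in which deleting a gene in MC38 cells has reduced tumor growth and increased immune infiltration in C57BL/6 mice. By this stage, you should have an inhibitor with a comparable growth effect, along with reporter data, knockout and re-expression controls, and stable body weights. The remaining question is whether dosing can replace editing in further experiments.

1. Count CD45+ cells per milligram around day five. Drugs also reach immune cells and can reverse the knockout's effect despite clean controls. With acriflavine, allow for a halving, although Ago2 deletion increases infiltration.
2. Calculate mean intervention volume over mean control volume for drug and deletion, in normal and Rag2-deficient mice. A ratio that stays equally low reveals a benefit independent of adaptive immunity.
3. Replace editing only when both readouts agree, because growth alone cannot establish mechanism.
4. Check every compound yourself, since evidence is slim and varies between laboratories.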